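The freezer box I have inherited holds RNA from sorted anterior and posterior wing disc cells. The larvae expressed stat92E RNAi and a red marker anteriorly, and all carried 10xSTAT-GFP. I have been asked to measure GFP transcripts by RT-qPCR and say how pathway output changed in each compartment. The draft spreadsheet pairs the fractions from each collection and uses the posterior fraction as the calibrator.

That calibrator forces the posterior answer to be one, yet I expect it to have risen. Stat92E activity keeps upd expression in check, directly or indirectly. The anterior cells will have secreted extra Unpaired before sorting, stimulating their posterior neighbours. Pairing the fractions would erase that response and overstate the anterior drop.

What I need most is RNA from stage-matched larvae without the hairpin, sorted identically. After checking primer efficiencies, I will calculate ΔCt = Ct(GFP) − Ct(reference gene). For each compartment separately, ΔΔCt = ΔCt(knockdown) − ΔCt(control), and relative output is 2^(−ΔΔCt). I predict less than one anteriorly and more than one posteriorly, though I have no reliable magnitude to expect.

I will assay upd too, and confirm its distribution by in situ hybridization. Intact discs should also be checked for posterior mirror loss and ectopic Nubbin, since this stimulation can redirect fate.

If we want the posterior left undisturbed next time, I will propose dominant-negative Dome. It may inhibit less strongly, but it retains the ligand that RNAi lets escape.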